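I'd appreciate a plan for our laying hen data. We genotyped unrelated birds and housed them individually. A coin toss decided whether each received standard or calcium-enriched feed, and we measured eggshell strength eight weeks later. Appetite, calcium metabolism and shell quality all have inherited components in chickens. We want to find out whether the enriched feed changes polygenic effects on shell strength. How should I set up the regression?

The coin toss is what matters here. However heritable calcium metabolism may be, a hen's feed group owes nothing to her genes or her shells, so you can use the ordinary interaction test.

Had you asked about blood calcium, shell production might modify genetic effects on that trait, and a product using the measured concentration could report the interaction backward, even with robust errors. I would then multiply by a polygenic score for blood calcium, keep the concentration as a main effect, and try both orientations. There is no such ambiguity about feed group, and no genetic score could predict it.

Set aside a fifth of the hens. In the others, regress strength on each variant's dosage, feed, dosage×feed and covariates such as age and ancestry. Use the dosage coefficients to weight an additive score, A, and the product coefficients to weight an interaction score, I. Standardize both in the reserved hens and fit:

strength ~ A + feed + I + I×feed + covariates.

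Judge I×feed with robust standard errors, because one diet may give more variable shells.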